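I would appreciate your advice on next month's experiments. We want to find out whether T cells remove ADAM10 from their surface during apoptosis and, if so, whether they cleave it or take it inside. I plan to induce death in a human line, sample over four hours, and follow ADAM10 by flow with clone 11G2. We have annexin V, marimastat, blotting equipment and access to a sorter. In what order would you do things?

First establish whether any protein leaves. Your antibody cannot settle this alone, because its staining can all but disappear from apoptotic T cells while ADAM10-dependent substrate release goes up. The probable cause, though still unconfirmed, is that exposed phosphatidylserine draws its epitope too close to the membrane.

1. Put most of your effort into surface biotinylation. Sort intact cells into annexin V-positive and annexin V-negative fractions and verify caspase status. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse and pull down with streptavidin. Blot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls.
2. Subtract each population's background and calculate apoptotic-to-live ratios for both the blot and 11G2. A far lower flow ratio favors a hidden epitope, while matching declines favor removal.
3. Then examine the route. Keep 10 µM marimastat present from 40 minutes before induction, and take preserved staining as a sign of cleavage. Failure to preserve it does not establish internalization, since masking predicts that too. Test uptake by imaging tagged or prelabeled ADAM10.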